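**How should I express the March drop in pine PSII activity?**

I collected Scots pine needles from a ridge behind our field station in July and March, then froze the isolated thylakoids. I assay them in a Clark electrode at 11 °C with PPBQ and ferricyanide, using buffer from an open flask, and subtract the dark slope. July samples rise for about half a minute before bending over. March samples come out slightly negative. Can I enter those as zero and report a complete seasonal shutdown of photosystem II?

**Best answer**

Please remeasure in oxygen-free buffer first. Inactive PSII alone cannot explain a negative slope. Pine thylakoids consume oxygen in the light, apparently near photosystem I, even with both your acceptors present. This cuts your July rise short, and in early spring, when uptake can be two to three times stronger, it can outrun production. Dark subtraction cannot remove a reaction that starts with the lamp.

Use this procedure for both months.

1. Calibrate, then add 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol, containing 250 µM PPBQ and 500 µM ferricyanide. Your temperature is fine, and freeze-thawed thylakoids need no uncoupler.
2. Close the chamber and bubble nitrogen through a needle until the signal reaches zero.
3. In darkness, add thylakoids containing 50 µg of chlorophyll. **Keep bubbling until you reach zero again**, usually in 8–10 seconds, because the addition brings oxygen back.
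4. Stop the gas, seal without bubbles and promptly illuminate for 60 seconds.
5. Fit an early linear stretch, since newly evolved oxygen can restart uptake. Multiply the drift-corrected slope (nmol/mL/min) by the volume (mL) and by 60, then divide by chlorophyll (µg). This gives µmol O₂ per mg chlorophyll per hour.
6. Report that rate and the 60-second yield as net values.

Expect a real seasonal decline, but with substantial activity remaining, perhaps a third to a half of the summer yield.

The evidence behind this procedure is limited, so run matched aliquots in air. Lower or reversed traces there show oxygen-dependent interference in your own preparations. You can also see the uptake by illuminating in air without acceptors. Don't count on DCMU for a flat blank in air, because uptake can continue after water oxidation stops.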